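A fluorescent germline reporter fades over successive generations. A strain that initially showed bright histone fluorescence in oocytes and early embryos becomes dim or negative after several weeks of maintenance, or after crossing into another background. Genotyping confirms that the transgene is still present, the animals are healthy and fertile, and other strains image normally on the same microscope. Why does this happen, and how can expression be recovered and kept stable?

This is almost certainly germline transgene silencing, assuming you're working in C. elegans. piRNAs recognise foreign sequence and trigger secondary small RNAs and repressive chromatin, which keep the intact gene off across generations. Repetitive arrays are most vulnerable, but single copies can be silenced too, and a cross can introduce silencing from another transgene with shared sequence, even after that transgene segregates away.

I'd try these in order:

- Thaw an early, bright stock, which is the quickest and most reliable fix.
- Grow the worms at 25°C if the genotype tolerates it. Single 10 to 20 animals and select the brightest broods for three to five generations. This works better for dim lines than for completely dark ones.
- Repeat the cross using bright reporter hermaphrodites and a partner without related transgenes, since silencing passes most strongly through the mother. Keep several independent homozygous lines.
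- For stubborn cases, cross into hrde-1 or mut-16 mutants. Recovery confirms small RNA silencing, but it can return after outcrossing, and these mutants lose fertility at 25°C. Removing prg-1 usually won't help, because piRNAs aren't needed to maintain established silencing.

To keep expression stable, maintain well-fed worms at 23 to 25°C and pick fluorescent animals rather than chunking. Histone fusions can carry a small fitness cost, so dark animals may take over. Freeze several vials as soon as a line is bright, and return to them every couple of months.

If it keeps fading, rebuild it as a single copy at a permissive site such as ttTi5605, or tag an endogenous histone by CRISPR. Use a codon-optimised fluorophore with piRNA target sites removed and PATC-rich introns. The mex-5 promoter and tbb-2 3′ UTR are a dependable combination.

Check the mothers' fluorescence before each experiment and grow controls alongside at the same temperature, because partial silencing can easily pass for a knockdown phenotype.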